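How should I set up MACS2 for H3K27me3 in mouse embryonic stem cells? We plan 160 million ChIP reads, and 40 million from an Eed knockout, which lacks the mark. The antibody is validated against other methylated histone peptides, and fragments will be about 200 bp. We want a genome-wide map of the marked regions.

Best answer: Antibody specificity is the common worry with methyl marks, but your validation covers it. The unequal depths might also catch the eye, since scaling a large dataset down isn't always like sampling less of it. For a factor with a few narrow sites and a tenfold excess of reads, MACS2 can lose about half the peaks that control-sized subsets reveal. The cause is unknown, and the remedy is subset calling with an irreproducible discovery rate check.

That advice concerns sparse, sharp binding. H3K27me3 forms thousands of broad, modestly enriched domains, for which deep coverage is standard, and subsampling may simply cost sensitivity.

Use all your reads, with the knockout as control. Run `--broad` with the default scaling and the usual broad cutoff of 0.1.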